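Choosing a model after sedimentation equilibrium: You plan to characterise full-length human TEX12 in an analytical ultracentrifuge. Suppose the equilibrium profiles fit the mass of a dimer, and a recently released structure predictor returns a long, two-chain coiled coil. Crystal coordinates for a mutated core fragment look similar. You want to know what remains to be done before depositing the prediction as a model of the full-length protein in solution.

Measure the full-length protein's length and thickness by small-angle X-ray scattering before depositing anything. Sedimentation equilibrium reports mass regardless of shape, and the crystal represents another sequence.

For the isolated wild-type TEX12 core, mutant crystals and AlphaFold2 multimer give dimers as much as twice the real solution length. It is not settled whether the error reaches the complete protein or newer predictors. If so, your centrifuge fit would look just as good with the wrong model.

**Compare constructs.** Determine both masses by size exclusion with multi-angle light scattering at approximately 1 and 10 mg/ml. Set the fragment's fold aside if chain counts diverge at either load.

**Collect the curve.** Feed the X-ray cell from a size-exclusion column loaded above 5 mg/ml. If dissociation produces a mixture, go up to about 30 mg/ml, solubility permitting.

**Extract dimensions.** The upper limit of the distance distribution supplies length. With intensity I and scattering vector magnitude q, the linear gradient of ln(qI) on q² supplies the cross-sectional radius, √(−2 × gradient). Helix pairs usually give 8–9 Å, and four-helix bundles give 10–14 Å.

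**Decide.** Fit folded-back alternatives for a much shorter, four-helix-thick particle. Deposit the prediction only if it matches both dimensions and the full curve.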